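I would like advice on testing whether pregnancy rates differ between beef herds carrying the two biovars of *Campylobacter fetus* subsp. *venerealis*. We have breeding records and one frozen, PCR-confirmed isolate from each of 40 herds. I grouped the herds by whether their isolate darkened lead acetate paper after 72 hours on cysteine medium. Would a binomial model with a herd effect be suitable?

It would, but repair the grouping first. Expect around 20% of intermedius isolates to look negative at 72 hours, placing their herds in your venerealis group and potentially blurring any difference. Regrow the negatives and repeat the test microaerobically at 37 °C in a sealed container with an uninoculated control, reading at three and five days. Reassign any that blacken to intermedius. That recovers most misses. Resolve the remainder by L-cysteine transporter PCR (714 bp for intermedius, 310 bp for venerealis), and then fit your model to the corrected groups.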